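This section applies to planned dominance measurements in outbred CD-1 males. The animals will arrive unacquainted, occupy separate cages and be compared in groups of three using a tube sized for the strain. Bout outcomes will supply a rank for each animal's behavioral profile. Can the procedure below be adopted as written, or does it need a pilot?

The stability check can be adopted directly, but the encounters need a trial. In C57BL/6J males, isolated strangers have unstable ranks over a tube-only week and steadier ones after home-cage encounters. That evidence is limited, results vary among laboratories, and the pattern is not established in CD-1 mice.

1. Run two round robins a day for at least seven days, reversing the order in the second. Repeats are essential because chance wins also create a ranking.
2. Track Elo ratings, and compare rank persistence and pairwise winner consistency across groups with coin-flip simulations. This tests the protocol against chance in any strain.
3. Look for ranks unchanged over at least four round robins. This is a workable standard for an individual group.
4. Where groups fail, pilot resident-intruder encounters, since they may help this strain too. Each pair meets once in each home cage under dim red light for 30 minutes to 1 hour. Monitor for weight loss.
5. Retest those groups, and enter ranks only for groups that pass.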